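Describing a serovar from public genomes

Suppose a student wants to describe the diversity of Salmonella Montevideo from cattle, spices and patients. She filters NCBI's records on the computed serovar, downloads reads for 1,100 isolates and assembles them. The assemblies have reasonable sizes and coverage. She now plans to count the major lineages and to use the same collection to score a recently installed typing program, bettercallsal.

A quick analysis could present another serovar as a Montevideo lineage, then penalise bettercallsal for recognising it. A stored SeqSero2 call is not interchangeable with a fresh one. Allow for something like one call in twenty changing, mostly toward a single alternative, which is enough to dominate a good tool's apparent errors. This expectation rests on limited evidence without laboratory confirmation, and the cause is unknown, so measure the rate in each collection.

1. Retype every isolate. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies. Give the stored call and SISTR's antigen, core genome MLST (cgMLST) and overall calls their own columns.
2. For each pair of sources, calculate agreement = matching calls / isolates compared. Tabulate conflicts by alternative serovar and differing antigen, counting incomplete formulas separately.
3. Set aside isolates with multiple bettercallsal serovars and SISTR quality warnings. In a mixture, SeqSero2 can join one strain's O antigen to another's H antigens and name a third serovar.
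4. Add references for every alternative observed, preferably laboratory-confirmed ones.
5. Build a tree of the disputed locus, including references and undisputed isolates. Use fliC or fljB for H antigens and the rfb cluster for O antigens.
6. Cluster the cgMLST allele profiles, then separately cluster pangenome gene content.
7. Relabel or exclude groups for which local calls, antigen tree and clustering jointly contradict the database. Do so even if SISTR's cgMLST label says Montevideo. That label merely names the nearest reference and can conceal a relative with a different flagellin. Seven-gene MLST can also miss it.
8. Mark groups unresolved if only genome similarity favours renaming. They may be distinct lineages or match a mislabelled reference. Serovars can be polyphyletic, so divergence alone does not justify removal.

Repeat the analysis with and without unresolved groups, and test representatives with antisera where possible. Report concordance rather than accuracy, because bettercallsal inherits labels from the same database. The original search will also have missed true members filed under other names.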